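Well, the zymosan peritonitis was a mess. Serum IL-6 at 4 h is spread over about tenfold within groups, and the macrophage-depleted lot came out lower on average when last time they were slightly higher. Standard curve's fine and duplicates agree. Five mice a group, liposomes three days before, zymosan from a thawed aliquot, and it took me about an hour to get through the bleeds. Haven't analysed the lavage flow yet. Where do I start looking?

My best bet is uneven zymosan delivery, with bleed timing adding to it. Zymosan settles quickly and clumps after thawing, and some i.p. injections land in gut or fat. Serum IL-6 is often falling by 4 h, so an hour matters unless you staggered the injections to match.

Plot log IL-6 against injection order and actual time since injection, marking group and cage. If you bled group by group, that alone could flip the result. Then analyse the flow. Low IL-6 with few neutrophils suggests a missed dose, especially in a control that still has its F4/80-high macrophages. Good neutrophil influx with IL-6 falling over time points to timing.

Patchy depletion comes third. Zymosan itself makes resident macrophages vanish from lavage, so check depletion in two or three extra mice given liposomes alone. Check their livers too, since even small i.p. doses remove Kupffer cells, which can contribute to serum IL-6.

Next time, sonicate the zymosan, vortex before loading each syringe, and inject at six-minute intervals, alternating groups and bleeding in the same order. If you kept lavage supernatant, run IL-6 on that for the local response.

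I wouldn't interpret the reversal, since with five mice and a tenfold spread, both runs could reflect no difference. Analyse the log values together with experiment as a block, and use that variance to size the repeat.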